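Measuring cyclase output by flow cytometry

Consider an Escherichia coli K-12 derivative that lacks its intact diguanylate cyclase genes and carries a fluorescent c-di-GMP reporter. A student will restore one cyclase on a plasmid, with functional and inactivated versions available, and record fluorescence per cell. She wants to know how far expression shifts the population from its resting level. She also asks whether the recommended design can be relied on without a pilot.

The logic of the design needs no pilot, but the baseline and the reporter's sensitivity must be measured. Run the deletion host with empty vector, functional cyclase and inactivated cyclase, alongside wild type with empty vector. All four should carry the reporter and share growth, induction and cytometer settings.

Functional against empty gives the net shift. Inactivated against empty reveals the effect of inactive protein, and functional against inactivated tests the need for catalysis. These interpretations hold however the readings fall.

What cannot be assumed is that the controls agree. In cultured Shigella flexneri without intact cyclases, a plasmid-expressed dead enzyme takes a nearly wild-type pool below the LC-MS/MS detection limit, for unknown reasons. That control alone would inflate the shift. Findings vary among laboratories, so the student must check her own K-12 strain.

She should establish the reporter's detection limit, treat readings beneath it as upper bounds, and confirm by mass spectrometry. Two undetectable controls leave their comparison unresolved, while two matching, detectable controls are interchangeable in that condition. If they differ, she reports both and measures the shift from empty vector.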